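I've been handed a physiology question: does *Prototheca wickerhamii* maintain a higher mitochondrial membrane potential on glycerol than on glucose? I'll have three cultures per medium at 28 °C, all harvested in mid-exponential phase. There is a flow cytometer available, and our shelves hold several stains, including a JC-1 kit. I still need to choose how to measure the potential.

Different growth stages would be the usual trap, but the harvest is matched. My real difficulty is that the answer is a direction, and any stain will supply it only through a convention established in other cells. Such conventions can fail in a new organism while still yielding tidy numbers.

If I reach for JC-1 and declare the redder culture more polarized, I could rank the carbon sources backwards, or rank them on something unrelated to potential.

This alga can show an increased red/green ratio under CCCP, which ought to depolarize it. That finding is thinly supported and its cause unknown, so an inverted scale is no safer.

I'll choose by pilot. Cells from each medium will get vehicle or a CCCP series, identical staining and dye-free blanks. JC-1 qualifies only if CCCP clearly lowers its corrected ratio in both, and I'll confirm any ranking with another probe tested against uncoupler too. If validation fails, I'll report the ratios as a possible mitochondrial difference and leave its direction open.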